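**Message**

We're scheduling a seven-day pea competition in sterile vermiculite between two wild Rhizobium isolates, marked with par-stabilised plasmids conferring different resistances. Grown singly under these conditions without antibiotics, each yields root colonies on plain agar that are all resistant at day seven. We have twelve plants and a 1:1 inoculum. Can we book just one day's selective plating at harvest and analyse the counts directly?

**Reply**

Whenever a detachable tag must last through unselected growth, I ask whether untagged offspring could pile up. In some wild rhizobia they do, par genes notwithstanding, and antibiotic plates then understate competitiveness.

That distortion needs appreciable loss before harvest. Both your strains keep their plasmids on this host, under these conditions, for the whole period, so resistant counts represent them properly.

Book the single harvest day, and plate each root wash on the two antibiotics. Divide each plant's strain ratio by the plated inoculum ratio, and analyse the twelve log indices without any correction.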